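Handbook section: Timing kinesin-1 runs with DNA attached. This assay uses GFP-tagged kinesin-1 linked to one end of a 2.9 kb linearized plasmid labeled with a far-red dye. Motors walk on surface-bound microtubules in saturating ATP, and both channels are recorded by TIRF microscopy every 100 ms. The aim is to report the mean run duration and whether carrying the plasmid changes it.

The plasmid trails freely and diffuses slowly. Despite negligible drag, it probably lets detached motors rebind unseen, merging runs.

1. Size recordings for up to double the bare duration, because runs may lengthen by roughly 35-50%.
2. Score two-color and GFP-only tracks separately, because pooling dilutes the increase.
3. Fit both with one minimum duration and bootstrap the ratio of means, because the expected increase is tentative and needs checking.
4. Never transfer that ratio to taut tethers, because recoil there exposes detachments as backward slips.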